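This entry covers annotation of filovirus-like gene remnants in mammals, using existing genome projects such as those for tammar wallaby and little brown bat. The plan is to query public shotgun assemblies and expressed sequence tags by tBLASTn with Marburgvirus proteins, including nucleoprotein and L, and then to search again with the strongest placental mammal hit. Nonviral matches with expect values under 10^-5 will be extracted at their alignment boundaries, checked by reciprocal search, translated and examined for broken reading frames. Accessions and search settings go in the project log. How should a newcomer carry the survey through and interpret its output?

A strong match that returns filoviruses as its closest viral relatives in the reciprocal search is most simply read as an ancient insertion in the animal's genome. Contamination or misassembly could in principle mislead, but filoviruses have RNA genomes and no DNA stage, so even infected tissue would not ordinarily contribute viral reads to a genomic DNA library. Misassembly can misplace sequence but cannot invent a viral gene. A stray laboratory clone would be nearly identical to a known virus, unlike a diverged remnant with stops and frameshifts amid mammalian DNA.

Run both searches, merge overlapping hits, and record each locus's species, accession, coordinates, identity, expect value and reading-frame disruptions. The second search may recover copies too diverged for the viral query. List expressed sequence tags separately, as evidence of transcription when they match a genomic locus. Alignment boundaries may underestimate an element's length, an open frame does not establish function, and no hit in an incomplete assembly does not establish absence.

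The straightforward reading holds, and diverged genomic matches passing these checks can be annotated as endogenous filovirus-like elements.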